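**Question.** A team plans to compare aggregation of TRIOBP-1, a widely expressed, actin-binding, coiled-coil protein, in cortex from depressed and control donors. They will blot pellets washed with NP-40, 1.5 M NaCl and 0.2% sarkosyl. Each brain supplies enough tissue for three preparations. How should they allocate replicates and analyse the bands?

**Model answer.** The target has a normal reason to sediment, and replication cannot separate two pools that share one signal. Similarly, whole-cell readings of a fluorescent voltage sensor are biased by sensor in internal, probably acidic, compartments, however many cells are imaged. Here actin-bound protein probably swells the pellet, so triplicates could give a precise difference with the wrong sign.

Mild pellets may chiefly report functional TRIOBP-1, and limited evidence shows that they can lose half their signal where aggregates are commoner. Spend the spare tissue on duplicate stringent preparations, using Triton, 1.6 M sucrose, overnight salt with DNase, and 0.5% sarkosyl. First establish that these remove actin while keeping a known aggregate. If bands are too faint to quantify, score each donor blind as positive or negative and compare proportions.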